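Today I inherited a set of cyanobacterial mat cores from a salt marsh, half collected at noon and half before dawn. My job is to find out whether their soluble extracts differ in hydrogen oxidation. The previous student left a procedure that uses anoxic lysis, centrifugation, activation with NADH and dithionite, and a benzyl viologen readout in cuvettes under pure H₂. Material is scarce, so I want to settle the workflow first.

Desalt the cleared extract anaerobically, then supplement it with 2.5 mM freshly dissolved reduced glutathione. I am putting that first because an extract that is merely kept away from oxygen may show only half the attainable rate and quit after some thirty minutes. I could mistake that for a sluggish mat. I cannot assume that our activation step solves this, or that the benefit carries over to mats, pure H₂, or NADH and dithionite. One spare core will therefore supply three aliquots, receiving no treatment, the column alone, or the column followed by glutathione.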